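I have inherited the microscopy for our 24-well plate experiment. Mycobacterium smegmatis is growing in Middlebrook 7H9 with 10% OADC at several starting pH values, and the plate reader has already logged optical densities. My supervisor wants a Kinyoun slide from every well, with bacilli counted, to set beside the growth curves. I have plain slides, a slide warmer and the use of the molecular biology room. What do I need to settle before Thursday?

I should follow heat fixation with UV-C before staining anything. These are broth smears, whatever vessel they grew in, and with heat alone much of each would rinse away despite the albumin. My counts would partly measure what happened to stick. UV-C turns that albumin into an effective adhesive, probably by denaturing and cross-linking it, although the mechanism is unproven.

The OADC supplies roughly 0.5% bovine serum albumin, so I need no extra adhesive or centrifugation. If I wash any cells, I will try adding that concentration back.

I will spread 30–50 µL thinly over a 1 cm circle, air-dry it completely and heat it at 65°C for 2 hours. Then it goes into the crosslinker, uncovered and smear side up, for 10 minutes at about 3.5 mW/cm², giving 2.1 J/cm². For a different output, seconds = 1,000 × dose in J/cm² ÷ irradiance in mW/cm², so 5 mW/cm² would need 420 seconds. My fallback is at least 4 hours under the germicidal lamp in a closed biosafety cabinet. I will then stain as usual, treating the cells as potentially alive.

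Lamps vary, so first I will run a time series in triplicate from one well, pairing each slide with a control shielded by dark paper. Retained smears should look hazy after staining and lost ones clear. Since medium alone also leaves haze, I will code the slides and count 100 fields at 1,000×, then choose the shortest exposure that keeps plenty of well-stained cells.

I expect a redder background and more debris and contaminants. The false-positive rate is unknown, so uninoculated medium gets a slide too. UV can also weaken acid-fast staining, which a dense well could conceal, so I will validate the exposure separately on the wells that barely grew.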